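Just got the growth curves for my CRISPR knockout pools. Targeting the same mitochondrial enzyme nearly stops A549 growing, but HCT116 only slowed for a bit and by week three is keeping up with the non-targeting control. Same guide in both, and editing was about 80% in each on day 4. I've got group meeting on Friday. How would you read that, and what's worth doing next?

Most likely, HCT116 cells that kept a working enzyme have overgrown the knockouts. Editing of 80% leaves unedited alleles and includes in-frame changes, and three weeks is plenty for those cells to take over. The early slowdown suggests that both lines care about losing the gene.

Alternatively, HCT116 knockouts may have adapted metabolically, or the medium may be rescuing them. If the lines grow in different media, differences in pyruvate and other nutrients could matter a lot.

I'd work through it in this order:

1. Sequence the target from the current pools and compare with day 4, using Sanger traces with ICE or TIDE, which may be possible by Friday. Look at the frameshift fraction, because total editing can stay high while in-frame alleles take over. Falling frameshifts mean escape, whereas a stable, high fraction suggests tolerance.
2. Blot for the protein or measure its activity in both lines. Recovery in HCT116 supports escape and can reveal exon skipping that sequencing the cut site would miss. Freeze cells and pellets now.
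3. If it is escape, repeat with two more guides, ideally targeting the catalytic domain so that in-frame changes also disable it. Measure growth over the first 10 to 14 days and genotype weekly. CRISPRi is a good fallback if escape keeps happening.
4. If the enzyme is still absent, compare both lines in the same medium with dialysed serum, with and without 1 mM pyruvate and 50 micrograms per ml uridine, which support cells with defective respiration. Confirm the A549 effect with a guide-resistant cDNA, since one guide can't exclude off-target toxicity.

On Friday, plot doublings per passage to show when HCT116 recovered. I'd present it as a strong defect in A549 and a transient one in HCT116, and hold off claiming a line-specific dependency until you have the genotypes.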